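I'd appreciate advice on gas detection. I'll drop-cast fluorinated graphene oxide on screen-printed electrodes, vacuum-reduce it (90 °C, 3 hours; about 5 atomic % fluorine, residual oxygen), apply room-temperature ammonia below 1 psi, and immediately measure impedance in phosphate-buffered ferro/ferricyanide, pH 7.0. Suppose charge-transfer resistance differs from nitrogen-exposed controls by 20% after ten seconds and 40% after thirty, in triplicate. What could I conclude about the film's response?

Your readout reports how easily ferro/ferricyanide exchanges electrons with the wetted film, so it sees whatever effect of ammonia survives transfer into buffer. Weakly held gas will partly escape or dissolve, but that would mainly shrink the signal. The nitrogen controls cover handling, gas flow and wetting.

One concern is that ammonia might remake the material by distorting the lattice or reducing residual oxygen groups. To account for a 40% change, this would have to alter an appreciable share of the electrochemically active sites within thirty seconds. Substantial reduction or nitrogen incorporation generally needs heat, long exposure or solution treatment, so it is unlikely under your conditions. Adsorption with charge transfer, hydrogen bonding and ammonium formation at acidic groups are much more accessible. A little reaction at epoxides or labile carbon-fluorine sites is possible, but that would chiefly affect reusability and would still be a response to ammonia.

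Another concern is that carried-over ammonia could raise the pH and change the film's charge, and hence its repulsion of the anionic probe. Roughly, micrograms of film would carry tens of nanomoles at most, whereas even 100 µL of 10 mM phosphate contains a micromole of buffer. A sustained pH shift large enough to explain your result is therefore unlikely.

Provided the differences clearly exceed your electrode-to-electrode scatter, you could conclude that the film responds to ammonia within ten seconds, that the response grows by thirty seconds, and that it persists long enough to be read in buffer. Adsorption and associated changes in surface charge or doping are the likeliest explanation. These are exposure times for an endpoint measurement, and they do not establish a detection limit, selectivity or reversibility. If you want to claim a reusable sensor, add a purge and re-exposure cycle, and to credit the fluorine, compare with an unfluorinated film.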